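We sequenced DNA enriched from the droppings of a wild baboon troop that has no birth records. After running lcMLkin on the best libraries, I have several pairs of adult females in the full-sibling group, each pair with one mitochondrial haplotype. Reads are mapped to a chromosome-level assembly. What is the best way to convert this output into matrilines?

Converting it directly could turn a mother into her daughter's sister and shift her descendants by a generation. The sibling label rests on k0, the estimated share of the genome with nothing inherited in common, and this can come out too high even in good libraries. How often that happens with faecal DNA is unclear, so examine each pair first.

Sample one allele per animal per SNP and plot the proportion of mismatches along each autosome. Get a baseline, b, from unrelated animals in the population. Start at 1 Mb and enlarge windows until sqrt(p(1−p)/n) is comfortably below 0.25b, where p is the mismatch rate and n the SNP count. Mothers and daughters hover around 0.75b everywhere. Sisters switch between long blocks at 0.5b, 0.75b and b. Compare with known pairs from another troop if available.

If you can impute reliably, call identical-by-descent segments too, expecting nearly complete sharing for mothers and about three quarters for sisters. Don't assume human ancIBD settings transfer. Trust concordant checks over k0, leave doubtful pairs unresolved, and look for inbreeding in runs of homozygosity.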